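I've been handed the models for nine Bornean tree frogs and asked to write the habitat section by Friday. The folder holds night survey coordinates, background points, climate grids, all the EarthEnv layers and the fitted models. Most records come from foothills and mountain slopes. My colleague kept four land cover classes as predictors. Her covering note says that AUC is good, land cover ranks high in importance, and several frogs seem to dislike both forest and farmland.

A rushed write-up would say these frogs avoid forest and farmland and must live along the boundary. That treats the scores as percentage cover. EarthEnv merges several classified maps, so a forest score of 40 could mean partial forest or a dispute among the sources. Disputes scatter the score among classes, making frogs in badly mapped places look averse to everything. Cloudy mountains are just where I'd expect poor maps.

I'll start with one table of response directions, covering every important class for all nine frogs. If contrasting classes all fall and nothing rises, I should be suspicious.

The essential job is then to compute certainty for each pixel, C = max(p1, ..., pK), where each p is a class score. I need every class except open water. Using only her four would make a pixel confidently assigned to a dropped class look uncertain.

I'll put C beside each suitability map and plot its distribution at presences and background points. There's no accepted threshold, so the background is my yardstick.

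If a frog sits in high-C pixels and responds positively to a plausible class, I can be more comfortable naming its habitat. If its best sites have low C, I'll write, "The model favoured places with uncertain land cover, which could be mosaics, vegetation outside the class definitions or mapping errors."

Some may really be edge frogs. To find out, I need field vegetation notes or independent, finer imagery. A Shannon index from these layers won't help, since disagreement inflates it too.

Finally, I'll refit with climate only, and again with canopy height or productivity replacing land cover, comparing predicted area, map overlap and AUC. Those substitutes are unproven, and productivity may partly repeat climate. Her good AUC and importance rankings don't establish habitat, and without ground checks I can't say how large any bias is.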